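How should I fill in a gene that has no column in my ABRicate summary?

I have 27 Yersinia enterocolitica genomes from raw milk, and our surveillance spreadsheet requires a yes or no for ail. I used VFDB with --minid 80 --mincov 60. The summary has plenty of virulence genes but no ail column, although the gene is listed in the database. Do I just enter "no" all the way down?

Enter "undetermined" for now. Being listed does not make a gene detectable: the entry may come from another species and be too different to match. With those settings, ail can go unreported in all Y. enterocolitica carriers even as other genes appear normally.

Test your installation by putting a known Y. enterocolitica carrier through the same command. Don't substitute Y. pseudotuberculosis, which can pass regardless. If the carrier is missed, discard the negatives. Fill in the spreadsheet after annotating your genomes and checking candidates against a same-species ail reference.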